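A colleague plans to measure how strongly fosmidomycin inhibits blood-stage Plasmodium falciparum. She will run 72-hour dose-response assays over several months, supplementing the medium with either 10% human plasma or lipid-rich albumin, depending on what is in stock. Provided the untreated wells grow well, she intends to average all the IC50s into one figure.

A fosmidomycin IC50 arises from two opposing processes: the drug blocks isoprenoid synthesis, while the parasite compensates by salvaging lipid, probably geranylgeraniol. For NF54 parasites in 10% plasma, delipidation lowers the IC50 roughly threefold. Healthy untreated wells cannot reveal this, because they don't need salvage.

To measure her own shift, she should assay one donor's whole and delipidated plasma side by side, regarding neither delipidated plasma nor albumin medium as salvage-free. For the series, she should fix and report the lipid source, lot and concentration, and average only within that medium.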